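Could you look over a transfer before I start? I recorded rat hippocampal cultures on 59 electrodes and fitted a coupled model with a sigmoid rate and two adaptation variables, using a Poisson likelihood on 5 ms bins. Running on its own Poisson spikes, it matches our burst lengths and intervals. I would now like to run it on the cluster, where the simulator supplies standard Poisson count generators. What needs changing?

Your parameters can go across as they are. Trouble arises when a saturating model is fitted with strongly overdispersed counts and then given Poisson spikes. It loses the stretches of silence that seem to stop its bursts, so they keep coming but drag on. Yours was fitted and validated with Poisson counts, so whatever stops its bursts will travel with it.

Copy the biases, filters, sigmoid and adaptation settings, keep the 5 ms step, and use the built-in generators. Then compare one long run with your local version to catch coding mistakes.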